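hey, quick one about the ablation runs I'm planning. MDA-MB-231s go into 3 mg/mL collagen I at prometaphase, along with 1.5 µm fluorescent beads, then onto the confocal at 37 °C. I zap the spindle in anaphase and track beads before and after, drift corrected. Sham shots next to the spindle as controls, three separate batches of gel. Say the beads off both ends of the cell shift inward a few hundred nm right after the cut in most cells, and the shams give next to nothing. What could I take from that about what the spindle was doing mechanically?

Let's follow the cell. It sits in prometaphase through cold collagen, warming and gelation, then travels to the microscope. Chilling disassembles spindle microtubules, but they regrow within minutes at 37 °C. Could it divide before the gel sets? Some cells may, but we only shoot those in anaphase inside a set gel. Ours has rebuilt its spindle, satisfied its checkpoint and begun elongating against the collagen, so it is in the state we want.

Could its neighbouring beads be slipping? Pores here are roughly one to a few microns, so some may rattle. But rattling has no preferred direction and doesn't know when we fire. To fool us, it would have to be inward at both ends and absent in shams.

Then the shot lands. The cell could contract from injury, but nearby shams deliver similar damage and do almost nothing. Immediate movement also fits elastic recoil better than a developing wound response.

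So we can conclude that the anaphase spindle was bearing compression and pushing outward along the division axis, through the cell ends, on the collagen. We cut the strut, and the matrix springs back. The recoil doesn't give us a force without local gel mechanics, or exclude additional pushing from the cytokinetic ring.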